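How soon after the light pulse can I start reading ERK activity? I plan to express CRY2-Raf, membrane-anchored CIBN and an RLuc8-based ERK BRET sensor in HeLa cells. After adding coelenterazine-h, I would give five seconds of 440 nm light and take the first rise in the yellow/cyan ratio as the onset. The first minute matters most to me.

Change the wavelength first. That pulse dims cyan emission and raises the ratio even without CRY2, and luminescence takes up to two minutes to recover, so you could time a false onset.

Light at 490 nm still activates CRY2 and avoids this. Choose a band excluding 440 nm, start with 100 ms at 55 µW/cm², and confirm that mCherry-tagged CRY2 reaches the membrane. Then pulse sensor-only cells with substrate present, following both channels and their ratio from baseline to three minutes afterward. If the ratio shifts, reduce the dose and repeat both checks. Time the onset with the pulse that passes both.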